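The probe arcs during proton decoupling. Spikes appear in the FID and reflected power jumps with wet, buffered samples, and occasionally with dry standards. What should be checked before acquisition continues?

Stop high-power pulsing, because repeated arcs leave carbon tracks that lower the breakdown voltage. Since dry standards also arc, my best bet is contamination or damage around the coil, aggravated by the extra power and detuning that come with wet samples. Check in this order:

1. Rule out the settings. Compare decoupling power, duration and duty cycle with the probe's limits, including those for simultaneous pulsing. Look for a changed power table or amplifier setting.

2. Look for leaked sample. Weigh wet rotors against their packed masses and inspect the seals. Remove the probe and examine the coil and stator under magnification for salt, black tracks or pitting. Clean as the manufacturer allows, usually with deionised water followed by alcohol, since alcohol alone leaves salt behind. Dry overnight with gas flowing.

3. Check for condensation, especially if arcing is worse when cold. Verify the gas dew point and frame purge.

4. Inspect the proton line. Tighten connectors, then swap cables and filters one at a time. Pulse into a suitably rated 50 ohm dummy load in place of the probe. If reflected power still jumps, the fault is upstream.

5. Check tuning while spinning at the working temperature. A dip that jumps as you adjust it suggests a bad contact or capacitor.

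Then test a dry standard, starting near 30 kHz decoupling for 10 ms with a long recycle delay. Increase power and then duration stepwise, watching reflected power and individual FIDs, since averaging hides occasional arcs. Repeat with a buffer-filled rotor. Resume once several hundred scans are clean at working settings, and recalibrate the pulses.

If only wet samples still arc, reduce salt or volume, shorten acquisition and stay 2 to 3 dB below the onset. INEPT on mobile material needs only about 5 to 10 kHz WALTZ decoupling. Carbon tracks, a falling threshold or continued arcing with dry samples within specification mean the probe needs repair.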